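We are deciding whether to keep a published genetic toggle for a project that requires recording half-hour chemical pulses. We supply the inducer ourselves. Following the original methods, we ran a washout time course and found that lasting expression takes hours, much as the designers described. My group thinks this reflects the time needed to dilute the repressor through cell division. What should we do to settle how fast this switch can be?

Most people would first add more time points using the published recipe. That would sharpen the answer for one concentration only. Agreement with the designers shows reproducibility at their dose, but it does not show that dilution sets the pace. A toggle that takes hours at a customary dose can sometimes latch in about 30 minutes at five times that dose.

Before abandoning yours, test 15-, 30- and 60-minute pulses, plus your successful duration, at each of 1, 2.5, 5 and 10 times the published concentration. Follow growth throughout. Wash every sample twice and regrow it for several generations, alongside a pulsed version missing the feedback repressor, which should finish off. Use uninduced cells to set the cutoff, as briefly induced cells may be on but faint.

Keep increasing the concentration while it helps and remains harmless, then narrow down the shortest pulse giving enough switched cells. No particular gain is guaranteed. Keep the toggle if half an hour works at a dose your project can deliver and the memory survives until readout. State that dose, the duration, the switched fraction and the readout time together.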